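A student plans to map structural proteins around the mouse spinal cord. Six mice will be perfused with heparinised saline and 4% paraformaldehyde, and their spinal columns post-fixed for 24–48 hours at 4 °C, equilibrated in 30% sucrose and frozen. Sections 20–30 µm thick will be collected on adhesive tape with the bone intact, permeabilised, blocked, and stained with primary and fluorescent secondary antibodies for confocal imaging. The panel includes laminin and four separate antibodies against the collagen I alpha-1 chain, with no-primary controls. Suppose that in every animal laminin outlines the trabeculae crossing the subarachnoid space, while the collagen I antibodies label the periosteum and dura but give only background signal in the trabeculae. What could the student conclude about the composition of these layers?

Let's walk the tissue through the protocol and ask what could remove a collagen signal from the trabeculae alone. The saline and heparin pass briefly through the vessels and won't extract cross-linked fibrils. Sucrose, freezing and cutting can tear delicate strands, but laminin shows us that they are still there. We have also kept the bone intact, so there is no decalcifying acid to damage epitopes.

Paraformaldehyde deserves more thought, because a day or two of cross-linking can mask epitopes, and cells wrapped around a collagen core could restrict access. To mislead us, this would have to defeat all four antibodies in the trabeculae of every animal while sparing the dura and periosteum in the same sections. Those dense tissues should be at least as hard to penetrate as thin strands that have been cut open and permeabilised. Laminin labelling also shows that antibodies reach the strands. Selective masking remains possible, but it is an unlikely explanation.

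Then we have the tape and mounting medium. Adhesive can fluoresce or hold antibody, and bone adds its own glow, so a faint strand might sink into the background. The no-primary controls show us much of that floor, and confocal sectioning rejects most light from the tape plane. Blocking and detection evidently work in the collagen channel, since the neighbouring layers stain. We could miss a few sparse fibrils this way, but we would be unlikely to miss a strand packed with collagen I as the dura is.

The student can therefore conclude that these layers differ in composition. The dura and periosteum are rich in collagen I, while the trabeculae carry laminin and have little or no collagen I detectable by immunostaining. We should word it that way, since it leaves room for trace amounts and says nothing about other collagens, such as type III.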